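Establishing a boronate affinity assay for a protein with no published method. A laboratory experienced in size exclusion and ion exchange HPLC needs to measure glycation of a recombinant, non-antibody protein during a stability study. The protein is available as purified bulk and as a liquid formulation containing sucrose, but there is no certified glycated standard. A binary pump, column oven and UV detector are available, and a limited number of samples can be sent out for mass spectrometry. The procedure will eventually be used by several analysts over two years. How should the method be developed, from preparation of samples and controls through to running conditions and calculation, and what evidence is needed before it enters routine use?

Develop it as a relative assay reporting percent boronate-bound protein, with mass spectrometry establishing specificity in place of a certified standard.

- Use bulk as the low control. Prepare a high control with 0.5 M glucose at pH 7.4 and 37 °C for three to seven days, alongside a sugar-free incubation. Desalt and store enough aliquots for the study at −80 °C.
- Exchange samples into loading buffer. Sucrose is nonreducing, but its hydrolysis products both glycate protein and compete for the column.
- Start with 50 mM HEPES, 200 mM NaCl, pH 8.5, at 25 °C and 0.5 to 1 mL/min, within column limits. For an acidic protein, start instead with 100 mM ammonium acetate, pH 8.6, since extra salt or magnesium may retain unglycated protein and overstate glycation. Inject 50 to 100 µg, wash to baseline, elute with 0.5 M sorbitol in the same buffer, and re-equilibrate for ten column volumes.
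- Salt effects depend on the protein, so vary the concentration with both controls, minimizing low-control binding while keeping runs repeatable. Screen 0 to 100 mM Tris to suppress weak binding, including that of native glycans.
- Divide bound area by total protein area at 280 nm after blank subtraction.

Before routine use, demonstrate recovery above about 90%, linearity using control mixtures, a quantitation limit, negligible carryover, sample stability, and precision across analysts, days and column lots. Challenge pH, salt, Tris and temperature. Confirm that 162 Da adducts are enriched in the bound fraction and depleted in the flow-through, deglycosylating if necessary.

Chart both controls in every run, since column aging can mimic a stability trend.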